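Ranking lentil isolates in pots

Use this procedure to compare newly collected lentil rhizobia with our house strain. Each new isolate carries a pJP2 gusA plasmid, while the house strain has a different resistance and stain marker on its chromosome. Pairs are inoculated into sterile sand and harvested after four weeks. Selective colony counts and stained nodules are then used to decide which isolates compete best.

1. Check every isolate for plasmid loss, since RK2 par genes fail to prevent it in a sizeable minority of wild Rhizobium. After about 20 unselected generations in pure culture, plate without antibiotic and test at least 100 colonies for resistance.
2. Determine the resistant fraction, r, in single-isolate pots at four weeks too, because roots can change retention. Selective plating multiplies the true index by r, so half retention halves the score. Skip correction when r is nearly 1.
3. For unstable isolates, recover sensitive colonies from nonselective plates of the mixture and identify them by strain-specific PCR or fingerprinting. Selective plates miss these cells entirely.
4. Otherwise, approximate the true count by dividing the resistant count by the pot value of r. Calculate [p/(1−p)]/[p₀/(1−p₀)] from the corrected harvest share p and inoculum share p₀, which allows for unequal mixing.
5. Compare nodule occupancy, remembering that it can truly differ from colonisation. Unstained nodules count for the isolate only if the house strain stains reliably and no other rhizobia are present.
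6. Repeat severe cases with a chromosomal marker tested against the parent, so that rankings do not rest on large corrections.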